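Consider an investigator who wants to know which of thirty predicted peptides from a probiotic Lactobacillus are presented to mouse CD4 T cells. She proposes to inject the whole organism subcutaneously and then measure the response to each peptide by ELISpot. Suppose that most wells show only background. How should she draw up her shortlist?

Screens of this design can miss a naturally presented epitope of Porphyromonas gingivalis, on the evidence of one case lacking a priming control. For Lactobacillus the question is open, so silent peptides count as unresolved. Immunizing with peptides in adjuvant expands rare T cells directly. Restimulation with peptide then shows that the cells exist, while restimulation with killed bacteria shows that natural processing yields their epitope. She should therefore prime new mice with pools covering all thirty peptides, run the two restimulations side by side, and shortlist the candidates positive in both.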